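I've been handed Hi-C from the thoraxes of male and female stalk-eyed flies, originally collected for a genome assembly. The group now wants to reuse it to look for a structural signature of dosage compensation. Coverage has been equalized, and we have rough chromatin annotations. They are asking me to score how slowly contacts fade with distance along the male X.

These are dipterans, so I should expect somatic pairing, which the male X lacks. That alone could flatten its curve, since a solitary fibre seems to flex more and reach distant sites more often. Equal coverage leaves this intact, and filtering female reads cannot make a chromosome refold. I'll run polymer simulations with identical state labels, once with homologs tethered and once apart, and set the slope change beside ours. I'm borrowing one Drosophila model, so I'll verify pairing by FISH and see whether silent regions flatten too before mentioning compensation.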